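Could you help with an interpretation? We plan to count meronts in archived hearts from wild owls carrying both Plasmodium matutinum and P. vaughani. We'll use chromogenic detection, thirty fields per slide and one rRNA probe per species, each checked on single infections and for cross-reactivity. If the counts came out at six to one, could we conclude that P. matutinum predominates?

That ratio would compare two sequences through separate recognition steps. Whenever one sequence is recovered more readily, it gains apparent share, however often you repeat the measurement. Plant geneticists see this when a minor transcript amplifies so well that it supplies most of their clones, and another primer reverses the majority.

Your probes could skew the tally as those primers do. If the P. vaughani probe leaves meronts unstained, you might dismiss a substantial infection as slight.

Species probes can miss parasites in co-infected tissue despite passing your checks, for reasons still unproven. Alone, your counts would establish only that both species were detected. For every heart, stain the section between your species sections with a genus-wide probe and count matching areas. Species counts of 60 and 10 against a genus count near 70 would support predominance. Against 150, they would not, and you should report the remaining 80 as unassigned. Claim predominance only if P. matutinum clearly exceeds half the genus count.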